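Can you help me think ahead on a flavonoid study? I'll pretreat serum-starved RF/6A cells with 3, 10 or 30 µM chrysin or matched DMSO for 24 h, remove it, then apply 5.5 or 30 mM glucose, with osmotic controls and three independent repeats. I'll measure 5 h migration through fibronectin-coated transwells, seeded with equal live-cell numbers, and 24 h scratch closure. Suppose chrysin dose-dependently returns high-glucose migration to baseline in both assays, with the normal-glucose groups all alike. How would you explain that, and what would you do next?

Damaged cells migrate poorly, but toxicity should also slow the normal-glucose cells given identical chrysin doses, and those are unchanged. You also wash the drug out and seed equal live-cell numbers, so cell loss is a poor explanation. The 5 h transwell is too short for proliferation to contribute much, and the osmotic controls cover tonicity.

Persistence after washout suggests an altered response to glucose, plausibly through reduced oxidant or HIF-1α/VEGF signalling. I would next measure reactive oxygen species, HIF-1α, secreted VEGF and VEGFR2 phosphorylation, then test whether adding VEGF restores migration. Your result would mean that chrysin pretreatment selectively prevents the glucose-induced rise in migration while sparing basal motility.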